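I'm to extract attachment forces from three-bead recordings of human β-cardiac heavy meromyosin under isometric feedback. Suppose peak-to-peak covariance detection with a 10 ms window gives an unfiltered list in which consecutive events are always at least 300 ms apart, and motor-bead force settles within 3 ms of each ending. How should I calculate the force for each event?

Under feedback, a momentary covariance rise can be scored as detachment and split an apparent attachment. That would leave events separated by less than about two windows, or 20 ms, and I'd need to check force between them. My shortest interval is 300 ms before any filtering, and force settles every time, so there is nothing to merge.

I'll keep single-pass detection and drop events under 20 ms. Then I'll average motor-bead force from 2 ms after binding to 2 ms before release, and subtract the baseline 4 ms after release.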